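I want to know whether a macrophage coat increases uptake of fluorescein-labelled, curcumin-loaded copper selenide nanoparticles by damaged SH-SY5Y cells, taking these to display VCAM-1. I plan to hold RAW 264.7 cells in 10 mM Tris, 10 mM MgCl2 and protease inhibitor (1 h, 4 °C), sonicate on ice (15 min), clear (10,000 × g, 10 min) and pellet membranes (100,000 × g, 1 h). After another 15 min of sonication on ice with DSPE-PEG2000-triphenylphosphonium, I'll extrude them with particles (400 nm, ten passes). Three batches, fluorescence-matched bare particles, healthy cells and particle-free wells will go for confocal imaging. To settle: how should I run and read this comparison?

The membranes receive 30 minutes of sonication plus extrusion, which makes me wonder whether α4β1 integrin, the partner of VCAM-1, survives. Losing it would take substantial heating or proteolysis, because both subunits span the bilayer and stay with the fragments as they reseal. Ice and protease inhibitor limit those risks, and 400 nm pores are far wider than an integrin. Enough should remain, so I'll keep the preparation, pulsing the sonicator to keep it cold.

I'll give damaged and healthy cells coated or bare particles at matched fluorescence for the same time, roughly two to four hours, then wash and collect z-stacks at fixed settings. I'll measure fluorescence inside cell outlines in blindly chosen fields, subtract the corresponding particle-free background, and treat the three batches as the replicates.

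A coated-to-bare ratio consistently above one in damaged cells means that the complete coat, including its triphenylphosphonium lipid, increases uptake. A larger ratio in damaged than healthy cells supports damage-selective uptake, consistent with VCAM-1 recognition. Similar ratios above one indicate a general increase.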